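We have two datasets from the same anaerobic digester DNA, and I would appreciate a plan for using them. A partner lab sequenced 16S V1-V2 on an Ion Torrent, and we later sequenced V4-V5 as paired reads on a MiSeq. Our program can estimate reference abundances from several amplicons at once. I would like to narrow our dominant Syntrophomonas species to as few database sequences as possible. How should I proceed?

Most people would load both datasets and accept the combined answer, reasoning that more sequence can only eliminate candidates. However, the program must account for read counts. If one lab's PCR favors Syntrophomonas, references predicted to amplify only in that region can be added to explain the excess. Errors from either instrument can also support near matches. Combining tends to help overall while leaving a fair share of species less well resolved.

I would do this instead.

1. Prepare the reference regions for each lab's primers and read length.
2. Fit the full community three times with common settings, using the Ion Torrent data, the MiSeq data, and both.
3. Each time, retrieve all groups belonging to your species. Give members equal parts of their group's frequency, and convert these to within-species proportions p.
4. Calculate the effective number of candidates, exp(−Σ p ln p), and present the three values together.

Carry forward the list with the smallest value. That choice is unproven, so verify it against both platforms' reads and any full-length isolate sequence you can obtain.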